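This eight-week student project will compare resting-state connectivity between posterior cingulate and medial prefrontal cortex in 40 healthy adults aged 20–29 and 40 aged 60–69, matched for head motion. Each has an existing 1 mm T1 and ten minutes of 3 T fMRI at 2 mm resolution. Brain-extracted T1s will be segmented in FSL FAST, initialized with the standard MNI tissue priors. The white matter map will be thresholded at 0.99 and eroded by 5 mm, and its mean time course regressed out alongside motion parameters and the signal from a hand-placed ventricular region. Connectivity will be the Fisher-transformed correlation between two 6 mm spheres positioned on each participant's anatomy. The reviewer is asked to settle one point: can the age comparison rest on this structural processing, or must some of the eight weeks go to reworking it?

The structural processing reaches the connectivity estimate through the white matter regressor, so the concern is whether that regressor means something different in the two groups. Standard MNI priors reflect young adult anatomy and fit enlarged ventricles and thinned cortex less well. If this put grey matter into the older participants' masks, regression could remove shared neural signal and create a plausible age difference.

For that to happen, the mismatch would have to survive every step. The priors only initialize FAST, after which classification is driven by each participant's own intensities and local spatial consistency. The 0.99 threshold then discards mixed voxels. Even a confidently misplaced boundary is unlikely to survive 5 mm of erosion, which exceeds typical cortical thickness and spans two and a half functional voxels. What remains should be deep white matter in both groups.

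Age-related white matter lesions can look dark on T1 and be labelled as grey matter, but this removes them from the mask. Together with atrophy and heavy erosion, it may leave smaller masks in older adults. That would matter for a volume measurement, whereas a mean nuisance time course needs only a reasonable core of tissue, which healthy people in their sixties should retain in the centrum semiovale. The ventricular region and both spheres are placed on individual anatomy, so template mismatch has no separate route through them. Vascular ageing may affect the interpretation of any BOLD difference, but a new segmentation would not address it.

The age comparison can rest on this structural processing, with high confidence, and none of the eight weeks needs to go to reworking it.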